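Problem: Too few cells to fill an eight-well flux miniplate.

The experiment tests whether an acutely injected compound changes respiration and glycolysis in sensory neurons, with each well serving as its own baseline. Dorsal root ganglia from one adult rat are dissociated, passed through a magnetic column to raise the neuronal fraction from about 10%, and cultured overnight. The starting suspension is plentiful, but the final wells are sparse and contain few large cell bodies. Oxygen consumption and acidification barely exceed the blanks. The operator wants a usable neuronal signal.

Likely cause: The column is losing large neurons, and it may be unnecessary. Although non-neuronal cells dominate the count, they can supply very little of either signal after one night in culture, probably owing to their small size. Assuming that glia must produce much of the acid leads people to purify without checking.

Remedy: Omit the column and devote a miniplate to measuring those cells directly.

1. Pellet the digest through 15% bovine serum albumin. Take it up in medium with 10% serum and cytosine arabinoside, and seed six uncoated wells, leaving two blanks.
2. Shortly after seeding, flush three wells repeatedly with medium. The loosely attached neurons come away, leaving the other cells on the plastic. Use stained practice wells to choose the delay and number of flushes.
3. The following day, record all wells through identical injections, including your compound.
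4. Fix, label with DAPI and NeuN, and count within the measured area.
5. Compute the non-neuronal fraction of the signal as (flushed rate / intact rate) × (intact non-neuronal count / flushed non-neuronal count). Use blank-corrected rates per well, since percentages of baseline conceal the size of each signal. Do this for both readouts, before and after injection.
6. If that fraction is too small to explain the response, drop the column. If it is larger, improve the enrichment or attribute the response to the whole culture.

If the check misbehaves: Nearly bare wells prove nothing, so wait longer or flush more gently. Remaining neurons exaggerate the fraction, so flush earlier and confirm that the plastic is uncoated.

Limits: Support for this shortcut is slim, so rely on your own control. It may miss satellite glia that cling to neurons and glial responses that require neurons. Repeat it for longer cultures, other ages or species, and compounds that activate glia.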